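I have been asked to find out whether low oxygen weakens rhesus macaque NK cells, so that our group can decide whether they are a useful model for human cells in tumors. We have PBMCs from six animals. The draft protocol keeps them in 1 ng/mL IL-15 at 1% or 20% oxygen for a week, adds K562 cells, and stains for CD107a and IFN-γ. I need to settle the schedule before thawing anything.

Each percentage I collect will reflect both oxygen and the culture's history. In human PBMCs, NK cells at 20% divide and make less cytokine with successive divisions, while those at 1% barely divide and keep their output. That probably explains why IFN-γ is suppressed on day 3 but higher in hypoxia by day 7. Degranulation evens out too, for less clear reasons. A week could therefore make macaque cells look falsely resistant.

I will make day 3 my main flow harvest and keep the PBMCs whole, since enrichment can hide the K562 effect. Each five-hour challenge stays at its culture's oxygen level. For each animal, I will subtract unstimulated from stimulated percentages, divide the 1% value by the 20% value, and report both arms.

The human evidence is limited and may not transfer, so I will first pilot days 3 and 7 with division dye added before seeding. If a late hypoxic IFN-γ advantage shrinks among equally divided cells, proliferation is implicated. I will also measure K562 death, because killing can stay impaired despite normal degranulation.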